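Set disease genes beside random genes on a map of protein interactions, and you might credit all their unusual connections to their role in disease. But they cluster in biological functions that have distinctive connections anyway. Choosing comparison genes with matching functions usually narrows the gap.

A bacterial protein can be misjudged in the opposite way. Delete it, and immune cells may sound just as strong a chemical alarm, so it seems irrelevant. Yet the cells can engulf more mutant bacteria, which probably conceals a weaker effect of each. Both comparisons are skewed because the groups differ in another ingredient of the score.

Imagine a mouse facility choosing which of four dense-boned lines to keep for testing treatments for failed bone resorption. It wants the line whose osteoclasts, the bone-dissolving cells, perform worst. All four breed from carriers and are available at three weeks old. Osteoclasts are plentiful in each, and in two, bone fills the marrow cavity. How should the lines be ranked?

A blood test would blend each cell's performance with the number of cells, much as the immune alarm blends potency with bacterial load. Normal mice, like random genes, would be an unmatched reference. The line with most bone could look busiest, and the facility might discard its best model.

Indeed, the usual serum marker, the collagen fragment CTX, can be about 2.5 times normal when osteoclasts barely resorb, probably because an expanded surface holds more of them. Nor can the lines safely be matched by dividing by the osteoclast enzyme TRAcP 5b, whose release the defect may also impair.

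Test all four directly, using spleen precursors throughout because two lack marrow space. Seed a million cells per well in mineral-coated 24-well plates, with 25 ng/ml M-CSF and 50 ng/ml RANKL. After seven days, rank lines by area resorbed per osteoclast relative to littermates, adding longer cultures on bone slices to cover collagen digestion.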